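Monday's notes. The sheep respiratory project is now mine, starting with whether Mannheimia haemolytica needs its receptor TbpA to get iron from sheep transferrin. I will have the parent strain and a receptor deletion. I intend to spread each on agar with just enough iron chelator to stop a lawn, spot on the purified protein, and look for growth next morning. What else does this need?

I should choose the chelator concentration by where the deletion fails and the parent thrives. In Moraxella catarrhalis O35E on brain heart infusion agar, 20 µg/ml of the chelator Desferal stops the lawn, yet cells lacking TbpA grow like wild type on human transferrin. If Mannheimia behaves similarly, my plan would make its receptor look dispensable. The 30–50 µg/ml that separates the O35E strains isn't established for mine. I'll plate both strains across a chelator series, with protein and buffer spots, and keep a concentration where only the parent grows, and only on protein.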